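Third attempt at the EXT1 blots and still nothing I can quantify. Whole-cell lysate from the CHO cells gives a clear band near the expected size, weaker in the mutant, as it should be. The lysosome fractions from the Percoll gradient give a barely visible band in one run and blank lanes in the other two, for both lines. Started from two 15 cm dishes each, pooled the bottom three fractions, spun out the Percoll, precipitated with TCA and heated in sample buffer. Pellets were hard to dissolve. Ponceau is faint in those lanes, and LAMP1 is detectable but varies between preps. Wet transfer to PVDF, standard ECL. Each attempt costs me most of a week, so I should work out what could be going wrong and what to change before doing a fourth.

My best bet is that I'm losing much of an already tiny sample at the TCA step. Faint Ponceau, stubborn pellets and variable LAMP1 all point to recovery, and the lysate band shows that the antibody works.

In order of likelihood, I need to address these:

- Protein is staying in the pellet. I'll skip TCA, dilute the pooled fractions in isotonic buffer, spin at 100,000 g for an hour and collect the membrane layer above the glassy Percoll. That goes into 30 to 50 µL of sample buffer at 70 °C for 10 minutes, since boiling can aggregate membrane proteins.
- EXT1 is destroyed as it arrives. It normally lives in the Golgi, so even a good lysosome prep may contain very little. I'll prepare both lines with and without 24 hours of 100 µM leupeptin plus 10 µM each of E-64d and pepstatin A, and keep the prep cold with protease inhibitors. I'll also keep the bottom of the blot and take a long exposure, since fragments may be all that's left.
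- The lysosomes are breaking or banding elsewhere. I'll homogenize only to about 80% cell breakage and assay hexosaminidase across the gradient before pooling, especially as inhibitors can shift lysosome density.

Two small tests come before another gradient. First, I'll TCA-precipitate diluted lysate and blot it beside an equivalent untreated amount to measure the loss. Second, I'll blot whole-cell lysates from both lines with and without the inhibitors, adding a 100 nM bafilomycin A1 condition for 6 to 16 hours. If the protease inhibitors bring mutant EXT1 back toward wild type, that supports lysosomal degradation and may be all I need. Rescue by bafilomycin alone is ambiguous, because long treatment may hold the protein in the Golgi, so I'll keep it out of the lysosome preps. If nothing rescues it, lysosomes remain possible, but I'll check MG132 and mRNA levels before chasing them further.

For the fourth prep, I'll use four to six dishes per condition, save a sample at every step and use high-sensitivity ECL. I'll quantify against LAMP1 and probe for GM130 and calnexin, since slight Golgi or ER contamination could explain a faint band. If it's still blank, I'll switch to LysoIP with TMEM192-3xHA, or image tagged EXT1 with LAMP1 in cells given the protease inhibitors.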